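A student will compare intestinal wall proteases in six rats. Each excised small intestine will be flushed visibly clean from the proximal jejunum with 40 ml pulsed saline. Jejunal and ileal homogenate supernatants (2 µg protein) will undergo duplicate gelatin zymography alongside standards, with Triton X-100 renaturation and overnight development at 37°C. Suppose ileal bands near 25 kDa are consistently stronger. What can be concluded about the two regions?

The washed ileal tissue has more gelatin-degrading activity near 25 kDa per microgram of extracted protein than the jejunal tissue, under these assay conditions.

Equal loading makes the lanes comparable, and taking both regions from each rat controls for differences between animals. Stronger clearing across six pairs therefore supports a regional difference.

Might the flush have created it by moving jejunal enzymes downstream? That would require the ileum to capture much of what passed through. However, 40 ml is roughly several times the volume of the lumen, and it runs out of the far end, so the ileum is finally rinsed with nearly clean saline. It also receives those same enzymes continuously in life. A brief, dilute exposure during washing is unlikely to add much.

The band size fits serine proteases such as trypsin or chymotrypsin, although size does not establish identity or where an enzyme was made. Because electrophoresis separates many enzymes from their inhibitors, the result is best reported as greater recoverable, wall-associated protease activity in the ileum.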